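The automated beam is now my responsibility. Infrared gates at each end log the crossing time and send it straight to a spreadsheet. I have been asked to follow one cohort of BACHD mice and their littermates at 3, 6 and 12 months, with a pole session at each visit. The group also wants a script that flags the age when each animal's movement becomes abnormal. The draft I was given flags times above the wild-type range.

The gates know when a mouse arrives, but they know nothing about its feet. That matters because BACHD mice can complete beam and pole tests ahead of controls throughout 2 to 12 months, even with rotarod deficits. An upper cutoff might pass the very animals I need to find.

Simply reversing the cutoff would be a mistake too, since direction belongs to the model, age and task. N171-82Q males, for instance, tend to descend quickly when young and slowly by about 14 weeks. I will proceed as follows.

1. Above all, I will add a camera, so that every time has a count of slips, slides and falls beside it. The script will flag departures in either direction, and group tests will be two-sided.
2. I will pilot the rig, including repeat sessions. The fast pattern rests on one laboratory's previously untested animals, other accounts conflict, and practice could change it.
3. For the pole, I will start mice head-up on a rough rod 80 cm long and 15 mm wide. Testing will come the day after training, with five trials spaced by at least 30 minutes. I will extract starting latency, turning time and total time.
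4. Averaging the four quickest trials could reward sliding, so I will also summarize only controlled descents and tabulate what was dropped from each genotype.
5. I will redo the comparisons with mutants whose weight lies within two standard deviations of the wild-type mean.
6. I will check flagged animals against rotarod scores, climbing frequency and grip strength per gram. Raw grip would flatter the heavy older mice.

If this rig is later used for a therapy, slips should be the primary endpoint, and recovery should mean approaching littermate values. For now, a short crossing with extra slips gets flagged as possible impairment.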